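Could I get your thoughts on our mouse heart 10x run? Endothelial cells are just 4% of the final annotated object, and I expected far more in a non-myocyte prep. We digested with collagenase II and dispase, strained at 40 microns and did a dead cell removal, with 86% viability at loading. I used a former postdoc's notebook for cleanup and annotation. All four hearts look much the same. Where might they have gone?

I'd suspect the notebook first, since endothelial cells are usually among the largest non-myocyte populations. Cluster the Cell Ranger output without its cleanup, then follow Pecam1, Cdh5 and Fabp4 positive barcodes through each step.

- If they vanish during cleanup, relax the gene, UMI or mitochondrial cutoffs, and check doublet and cluster removal.
- If they survive under another name, look for hard-coded cluster labels, which don't transfer between datasets.
- If they're scarce from the start, check the raw matrix for uncalled low-count cells.
- If they're absent there too, undigested capillaries probably stayed on the strainer, or damaged cells left with the dead cell removal.

In that last case, triturate more thoroughly and measure CD31-positive, CD45-negative cells by flow before and after dead cell removal before paying for another run.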